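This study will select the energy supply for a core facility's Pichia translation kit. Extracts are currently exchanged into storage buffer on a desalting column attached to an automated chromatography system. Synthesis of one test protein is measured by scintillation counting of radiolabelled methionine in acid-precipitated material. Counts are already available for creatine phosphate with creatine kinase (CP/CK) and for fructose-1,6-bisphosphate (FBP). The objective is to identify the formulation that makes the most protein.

These counts arise from translation in extract whose small molecules have been separated away. That probably impairs the glycolysis on which FBP depends, while CP/CK regenerates ATP unaided. Existing counts will therefore not be used to exclude FBP.

New extracts will each be divided into a column-treated portion and an untreated portion. Both will receive each source at 20 mM with 35% extract, alongside no-template controls. Supplementation with NAD and phosphate will not replace the untreated arm, because it appears not to restore performance, and NAD can inhibit synthesis in crude extract.

Background-subtracted counts will be corrected for unlabelled methionine, which crude extract retains. Log yield will be modelled as batch + processing + source + processing × source, with the interaction as the primary test. A reversal is plausible, with FBP about twofold ahead in untreated extract, but prior support is weak.

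Each source will then be optimised separately over dose, magnesium, buffer, nucleotides and potassium. Untreated extract with FBP will be selected if it matches or surpasses the best CP/CK formulation in fresh batches. Users who require desalted extract will receive CP/CK.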